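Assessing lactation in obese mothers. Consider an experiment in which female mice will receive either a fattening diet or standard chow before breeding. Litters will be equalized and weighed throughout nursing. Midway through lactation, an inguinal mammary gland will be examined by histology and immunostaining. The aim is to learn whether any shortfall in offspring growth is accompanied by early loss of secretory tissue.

Such data arise by sampling one of five gland pairs, which need not share a fate. In foster dams with body-wide loss of STING function, thoracic #3 involutes by mid-lactation while inguinal #4 shows normal involution markers. Obesity may also affect positions unequally. Normal #4 tissue therefore cannot exclude regression elsewhere. Dissect both positions from each obese and lean mother, and compare diets separately at each, seeking depleted alveoli with increased pSTAT3 and cleaved caspase-3 and reduced pSTAT5. Move on to other explanations only when both are negative and the remaining pairs appear normal.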